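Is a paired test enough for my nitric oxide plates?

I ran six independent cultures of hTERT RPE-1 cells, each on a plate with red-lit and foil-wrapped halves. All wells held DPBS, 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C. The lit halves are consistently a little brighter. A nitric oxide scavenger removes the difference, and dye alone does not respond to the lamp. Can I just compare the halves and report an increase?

**Best answer:** Comparing lit with covered wells is standard, and its weakness is that the answer can depend on what the cells were fed during illumination. Unfed cells may show no effect, while cells on succinate may show a decrease. All your wells contained pyruvate, the recommended default, so go ahead.

Average the wells in each half, run a paired t-test on the six pairs, and give the mean percent change with its confidence interval and the raw readings. If the interval lies above zero, report an increased nitric oxide signal in pyruvate-supplemented DPBS.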